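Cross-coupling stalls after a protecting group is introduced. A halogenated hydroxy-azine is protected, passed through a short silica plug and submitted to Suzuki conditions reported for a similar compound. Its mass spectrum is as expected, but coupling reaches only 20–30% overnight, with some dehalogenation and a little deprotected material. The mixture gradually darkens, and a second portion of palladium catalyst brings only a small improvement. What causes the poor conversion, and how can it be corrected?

The likeliest cause is loss of the boronic acid through protodeboronation, since fresh palladium should revive a reaction that only lacked catalyst. Add fresh boronic acid and base to half of a stalled mixture, and those plus catalyst to the other half. Recovery in only the second means the catalyst has died too.

For the next run, try the pinacol ester (1.5 equiv), XPhos Pd G3 (3 mol%) and potassium phosphate (2 equiv) in thoroughly degassed THF/water at 40–60 °C. Milder, alcohol-free conditions should also limit dehalogenation and deprotection.

If neither half recovers, suspect catalyst poisons carried through the plug, and wash and properly column the substrate. Check its HMBC too, because N- and O-protected isomers share a mass but can couple differently. If pure, correct material still stalls, change the protecting group.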